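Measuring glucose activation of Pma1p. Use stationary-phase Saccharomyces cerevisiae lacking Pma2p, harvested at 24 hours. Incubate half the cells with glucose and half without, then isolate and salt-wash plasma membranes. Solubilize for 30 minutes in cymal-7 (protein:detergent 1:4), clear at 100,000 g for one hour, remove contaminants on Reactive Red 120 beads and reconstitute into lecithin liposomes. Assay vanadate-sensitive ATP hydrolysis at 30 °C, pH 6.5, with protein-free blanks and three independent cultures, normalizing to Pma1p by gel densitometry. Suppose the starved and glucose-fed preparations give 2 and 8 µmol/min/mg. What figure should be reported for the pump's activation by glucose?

Report a fourfold activation, from 2 to 8 µmol/min/mg, for ATP hydrolysis by reconstituted Pma1p at pH 6.5 and 30 °C. Calculate the ratio for each of the three cultures and give the spread alongside it.

One might wonder whether the activated state survives hours of purification without glucose. Glucose acts through phosphorylation of the pump's autoinhibitory C-terminal tail, and this covalent change can persist through solubilization and reconstitution. Reversal is fast in living cells, but isolating and washing the membranes removes most soluble phosphatases, and the higher activity of the glucose-fed preparation shows that a substantial difference has been retained.

Both preparations come from the same cultures and go through the same detergent and lipid steps, so shared losses largely cancel in the ratio. Densitometry corrects for differences in Pma1p recovery, the deletion excludes Pma2p, and vanadate sensitivity and the blanks remove background hydrolysis. State the ATP concentration with the result, as usual, since activation alters ATP affinity as well as maximal rate.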